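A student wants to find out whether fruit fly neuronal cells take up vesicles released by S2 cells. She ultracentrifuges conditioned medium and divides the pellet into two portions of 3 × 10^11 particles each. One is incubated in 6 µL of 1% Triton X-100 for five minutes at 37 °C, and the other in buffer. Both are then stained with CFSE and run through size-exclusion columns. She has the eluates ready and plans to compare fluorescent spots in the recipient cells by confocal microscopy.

**1. Can she count on the Triton portion giving dark cells?**

No. It could give about as much signal as the buffer portion. CFSE reacts with protein amines whether or not they belong to a vesicle, and the column collects anything of suitable size. Resistant vesicles, co-pelleted aggregates, and material that clumps after lysis could all produce spots. Which matters most is unknown, and the direct evidence comes from a single tumor vesicle source, so she must test her fly material.

**2. How can she find out whether the particles were destroyed and removed?**

She starts by estimating detergent molecules per lipid as 10^11 × microliters of 1% Triton / particle count. Here, 10^11 × 6 / (3 × 10^11) is 2, which may be marginal. Larger volumes and longer treatments are worth piloting, although success is not assured.

The decisive step is to examine both eluates by particle counting, fluorescence, and electron microscopy. Bilayers in the treated eluate show incomplete lysis. Fluorescent particles lacking bilayers point toward aggregates and justify further purification, such as a density gradient.

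**3. How should she run and interpret the imaging?**

She includes buffer, dye-only, and identically processed unconditioned medium to test autofluorescence, dye carryover, and serum particles. Even if all three are dark, aggregates from the S2 cells remain possible.

She doses equal eluate volumes from equal starting material, since matching particle counts would cancel any loss. A dilution series of untreated eluate confirms that a substantial drop is detectable. She sets a threshold from the blanks, excludes large autofluorescent debris, and measures fluorescent area above that threshold.

Residual signal is 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across independent preparations. A low residual supports a detergent-sensitive source. A high one neither establishes nor disproves vesicle uptake, so she would report cell-associated CFSE-labeled material until the cause is resolved.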